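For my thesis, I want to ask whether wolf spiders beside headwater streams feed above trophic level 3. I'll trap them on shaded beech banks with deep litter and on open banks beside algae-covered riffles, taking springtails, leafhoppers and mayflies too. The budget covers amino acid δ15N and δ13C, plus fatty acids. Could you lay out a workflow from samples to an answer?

Your answer depends on absolute trophic position (TP), so the equation could decide it. The familiar one expects each consumer to raise glutamic acid δ15N by about 7.6‰ relative to phenylalanine. Wolf spiders on stream banks seem to manage only a fraction of that, which probably leaves them ranked about three quarters of a level too low.

1. Analyze several samples of each animal from both bank types, and record Δ = δ15N_Glx − δ15N_Phe.

2. Work out how much of each animal's dietary protein comes from algae (f) and how much from C3 plants (1 − f). Establish that the aquatic prey live on algae, then use essential amino acid δ13C and fatty acids together. Every 0.1 of error here becomes about 0.15 in TP.

3. Compute β_mix = 3.4f − 8.4(1 − f).

4. Score the prey with TP = 1 + (Δ − β_mix)/7.64. Bank detritivores and some apparent herbivores score half a level to a full level above 2, perhaps through microbial links or omnivory, so don't reset β to force them down.

5. Score the spiders with TP = 2 + (Δ − β_mix − 1.89)/7.64. This allows for one spider step at a working value of 1.89‰. If a spider had Δ = 9‰ and f = 0.3, it would come out near 3.6, whereas the prey equation would give 2.8 and reverse your conclusion.

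6. Build intervals by simulation, varying Δ and f by their own errors. Give the spider step a standard deviation of 1.39‰, ordinary steps 0.6‰, algal β 0.9‰ and plant β 1.6‰.

7. Summarize the bank types separately, since spiders in litter-based chains score about a level above those in algal chains. Conclude that spiders feed above level 3 wherever the adjusted interval lies wholly above it, and report any interval spanning 3 as unresolved.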